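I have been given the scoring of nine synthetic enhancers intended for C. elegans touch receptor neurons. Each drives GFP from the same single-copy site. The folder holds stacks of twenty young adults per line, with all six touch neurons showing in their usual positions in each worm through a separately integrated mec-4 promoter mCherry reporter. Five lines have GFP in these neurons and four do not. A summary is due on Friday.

Can I take the four blanks at face value? A blank misleads when the tested reporter is the only evidence that the target cells exist. A line that had lost those cells, or changed their fate, would then look just like one with a silent enhancer, and I would need an independent marker before deciding.

Here the mCherry already does that job. It comes from a separate insertion, depends on a touch neuron promoter, and shows the normal set of cells in every worm, including the GFP-negative ones. Their presence and identity are established in the very animals I am scoring, so an extra stain is unnecessary.

I will score as usual, outlining each cell body in red and measuring green against local background with the same settings throughout. The table will list five of nine designs as active and four as having no detectable activity in young adults. For those four I will write, "The mCherry-positive touch neurons showed no detectable GFP," and give the worm counts.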